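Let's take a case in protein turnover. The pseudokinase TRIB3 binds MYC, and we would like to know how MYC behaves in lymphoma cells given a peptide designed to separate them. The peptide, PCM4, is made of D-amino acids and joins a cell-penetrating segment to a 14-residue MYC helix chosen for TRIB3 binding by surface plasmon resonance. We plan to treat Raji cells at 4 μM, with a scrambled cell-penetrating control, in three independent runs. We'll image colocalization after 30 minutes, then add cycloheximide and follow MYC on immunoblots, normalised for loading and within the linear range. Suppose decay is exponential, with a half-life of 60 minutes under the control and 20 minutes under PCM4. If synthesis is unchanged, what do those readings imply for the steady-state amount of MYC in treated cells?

The obvious reading is that MYC falls to a third. With constant synthesis and first-order decay, the steady-state amount equals the synthesis rate divided by the decay constant, which is ln 2 divided by the half-life. Going from 60 to 20 minutes raises that constant from about 0.012 to 0.035 per minute, so we need only a third as much MYC for degradation to balance production.

We might wonder whether PCM4 also displaces other TRIB3 partners, such as AKT, p62, COP1 or PML, and whether some of the faster decay comes through them. That would matter if we were claiming that separating TRIB3 from MYC is the sole cause. To change our calculation, however, those effects would have to alter MYC synthesis or make a single decay constant a poor description. We have taken synthesis to be unchanged, and the decay is exponential. Any effect on degradation through another partner is already included in the measured 20 minutes.

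The straightforward reading therefore holds. While the peptide remains active, the gap to the new level will halve every 20 minutes, so we should be most of the way there in roughly an hour. PCM4-treated cells should settle at about one third of the control amount of MYC, a fall of about 67%.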